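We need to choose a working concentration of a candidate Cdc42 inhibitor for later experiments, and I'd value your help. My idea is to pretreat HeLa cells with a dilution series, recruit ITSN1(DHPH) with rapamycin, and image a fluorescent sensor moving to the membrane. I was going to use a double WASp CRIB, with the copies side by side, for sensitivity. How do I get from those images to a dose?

Change the sensor first, because the whole dose curve rests on it. Side-by-side WASp CRIBs are already membrane-bound in unstimulated HeLa cells carrying that activator. You could mistake a persistent rim for drug failure, or a small shift for inhibition.

Make a dimericTomato fusion with only one CRIB. It partly relieves the resting localization and about doubles what a single domain reports, giving you room to resolve partial inhibition.

At each concentration, and with vehicle alone, image before and about five minutes after adding 100 nM rapamycin. Use a membrane marker to remove cells whose shape shifts. From background-subtracted cytosolic intensities, calculate D = 100 × (1 − after/before). Vehicle-treated cells should lose something like a third of their signal.

Next, convert each dose to percent inhibition as 100 × (1 − D with drug/D with vehicle), and fit that against log concentration. Take forward the lowest concentration that reaches the inhibition plateau while the cells stay healthy and the activator still reaches the membrane.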